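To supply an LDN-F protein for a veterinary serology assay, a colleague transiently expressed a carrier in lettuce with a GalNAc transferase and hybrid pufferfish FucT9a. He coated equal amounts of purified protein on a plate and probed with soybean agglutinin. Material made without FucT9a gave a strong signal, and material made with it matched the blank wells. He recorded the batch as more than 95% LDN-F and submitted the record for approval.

The percentage should be withdrawn. It assumes that every antenna invisible to the lectin has become LDN-F, but an antenna with no GalNAc is equally invisible. In Nicotiana benthamiana, this enzyme can abolish binding while making only limited LDN-F, along with substantial fucosylated terminal GlcNAc and some truncated glycans. Whether GalNAc is never added or is later removed is unsettled. The evidence is semiquantitative and confined to one carrier in that host, so the lettuce product needs the following work.

1. Run an anti-LDN-F blot beside the control made without FucT9a. A faint band would raise suspicion of side products. A clear band would not rescue the percentage, because minor motifs can stain well.

2. Cleave off the glycans with PNGase A and label them with anthranilic acid. Obtain negative-mode mass spectra before and after incubation with a mixture of β-N-acetylglucosaminidase and β-N-acetylhexosaminidase, which removes unfucosylated antennae.

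3. Separate the resistant products by mass. This matters most, since counting all survivors as LDN-F would repeat the original error. Start from approximately m/z 1030 and add 203 per antennary HexNAc, 146 per fucose and 132 per xylose. A core bearing xylose and fucose puts single LDN-F at 1860 and fucosylated GlcNAc at 1657. Signal at 1714 may be LDN, two terminal GlcNAcs or LDN-F without core fucose, and only the last should persist.

4. Divide each product's intensity by the summed glycan intensity after digestion. Accept these estimates once the control has digested completely and the sample ranking agrees with the blot.

The revised record should list fucosylated GlcNAc separately and tell users that it could contribute to binding by fucose-recognizing receptors. If spectra are unavailable, the description must stay qualitative. Should the assay need more LDN-F, Schistosoma mansoni FucTD and FucTE are better candidates. They give mostly LDN-F without detectable fucosylated terminal GlcNAc in N. benthamiana, though they would need the same checks in lettuce.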